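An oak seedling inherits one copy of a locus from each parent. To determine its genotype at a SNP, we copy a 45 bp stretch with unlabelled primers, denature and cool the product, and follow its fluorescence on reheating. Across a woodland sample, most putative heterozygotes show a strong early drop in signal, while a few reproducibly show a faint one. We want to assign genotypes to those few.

One would ordinarily choose the closest cluster, assuming equal amplification. But suppose a primer mismatch, even a 5' one, delays one allele by d doublings. Copies incorporate the primer and then amplify equally, fixing the matched allele's share at p = 2^d/(1 + 2^d). Random reannealing gives a heteroduplex fraction of 2p(1-p). Two lost doublings therefore reduce 50% to 32%, shifting the curve toward the matched homozygote.

This mechanism is inferred, so test it. When heterozygote shapes differ, sequence both primer sites using outside primers in each heterozygote type and a homozygote. Replace assays whose sites vary.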